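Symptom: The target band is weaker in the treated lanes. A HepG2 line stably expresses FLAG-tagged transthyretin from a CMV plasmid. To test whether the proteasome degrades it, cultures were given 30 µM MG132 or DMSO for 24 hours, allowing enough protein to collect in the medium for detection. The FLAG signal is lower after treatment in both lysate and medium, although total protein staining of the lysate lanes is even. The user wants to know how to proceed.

The usual response is to add more inhibitor or rule out the proteasome, but both assume that CMV holds synthesis steady. Prolonged, high-dose MG132 can lower the transgene's mRNA and reduce protein severalfold in both fractions. When most protein leaves by secretion, blocking degradation does little to offset that loss.

1. Measure the tagged transcript first, for every blotted condition, using construct-specific primers, DNase and controls without reverse transcriptase. Verify reference genes at equal RNA input and calculate 2^(−ΔΔCt).
2. Compare this with the protein change, including the insoluble pellet to detect redistribution. If RNA and protein both dropped, treat the blot as inconclusive.
3. Screen 1–10 µM for 2–8 hours against matched DMSO. Keep the mildest condition that accumulates polyubiquitin without reducing viability or transcript. Concentrate the medium instead of lengthening exposure.
4. Perform a short chase, then repeat it with epoxomicin. Slower loss with both drugs in viable cells supports proteasomal degradation.

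These steps are precautions based on sparse evidence, and toxicity may contribute. Checking the mRNA of an unrelated reporter in the same vector can reveal a promoter-level or global effect.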